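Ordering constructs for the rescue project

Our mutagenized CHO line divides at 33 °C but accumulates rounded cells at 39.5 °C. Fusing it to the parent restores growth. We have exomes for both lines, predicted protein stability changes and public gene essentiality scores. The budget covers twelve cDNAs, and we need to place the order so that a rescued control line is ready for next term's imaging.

1. Stain DNA, tubulin and actin after a day at each temperature. The stage that fails will guide the order.
2. List homozygous or hemizygous variants absent from the parent, retaining stops, frameshifts and canonical splice changes alongside missense changes and in-frame indels. Cells can lack a protein entirely and need it only when hot, so ordering by predicted instability could leave you without a rescued line.
3. Rank by involvement in the failing process or its neighbors, relying less on this if the arrest is nonspecific. Never penalize dispensability, because scores measured at 37 °C can miss a requirement at 39.5 °C.
4. Buy the best functional matches first. Split the remaining slots between conserved missense changes in essential genes and damaging variants regardless of essentiality, since the relative frequency of the two mechanisms is unknown.
5. Accept the control line once wild-type cDNA restores growth and shape and mutant cDNA does not. This ties the rescue to the variant before imaging begins.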